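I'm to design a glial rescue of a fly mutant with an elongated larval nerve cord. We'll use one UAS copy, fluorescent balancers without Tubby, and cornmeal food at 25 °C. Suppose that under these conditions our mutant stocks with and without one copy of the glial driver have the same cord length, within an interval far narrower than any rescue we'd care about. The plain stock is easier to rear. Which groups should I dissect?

Anyone measuring cords would first ask about short Tubby bodies reducing elongation, but our balancers don't carry that marker.

Using plain mutants would leave the expression machinery in only one arm of the experiment. That misleads whenever the machinery itself moves the measurement. In GlcAT-P mutants, a copy of repo-GAL4, a lethal insertion in repo, can make the cord nearly half again as long, masking rescue unless the baseline carries it too.

For that to happen here, driver-carrying and driverless mutants would have to differ. Ours agree closely, in the relevant background and conditions, so either gives the same baseline. I'll take the convenient one. I'll dissect plain mutants, rescue larvae and wild type at the same stage, include the customary UAS-only check for leak, and report the shortening with its confidence interval.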